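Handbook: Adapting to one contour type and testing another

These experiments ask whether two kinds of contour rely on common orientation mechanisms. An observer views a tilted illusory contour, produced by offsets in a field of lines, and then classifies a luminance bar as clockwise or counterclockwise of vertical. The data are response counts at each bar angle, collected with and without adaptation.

1. Build the test background from the adaptor. This matters most, because switching to uniform gray can nearly erase transfer even at equal mean luminance. Copy the inducers' orientation, width, spacing and luminance, the field luminance and the aperture. For noise adaptors, draw fresh samples with the same statistics.

2. Remove the offsets so that the test contains no illusory contour. Set the continuous lines midway between the adaptor's line positions and draw the bar on top. Start with black bars and pilot other contrasts or polarities. Faint foregrounds generally depend more on their backgrounds.

3. Make a version whose lines stop short of the bar, to control for intersections. Clear about 0.5° for a 0.1° bar, and jitter the ends by up to 0.3° so that they form no edge.

4. Add uniform gray and short orthogonal lines as mismatched comparisons of equal mean luminance. Equate total line length between the short-line versions, and jitter the orthogonal lines' positions so that gaps cannot signal tilt.

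5. Collect unadapted baselines on every background, since lines can bias apparent orientation. Counterbalance adaptation blocks against order effects.

6. Fit P(clockwise) = 1/(1 + exp(−a(x − b))), where x is bar orientation. Subtract the same background's baseline b from adapted b to cancel additive biases.

7. Compare matched with mismatched shifts directly within observers. Include bar-to-bar adaptation as a reference, expecting it to remain much larger. Dividing by it cannot repair gray-only data, because only the denominator has matching backgrounds.

8. Inspect a, which falls if texture merely makes judgments harder. Where possible, cross two backgrounds between adaptor and test. Similarity favors both matched pairings, whereas salience favors a salient adaptor with a faint test.

9. Estimate the gain in your own data. Evidence is sparse, and neither the mechanism nor a similarity measure is established.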